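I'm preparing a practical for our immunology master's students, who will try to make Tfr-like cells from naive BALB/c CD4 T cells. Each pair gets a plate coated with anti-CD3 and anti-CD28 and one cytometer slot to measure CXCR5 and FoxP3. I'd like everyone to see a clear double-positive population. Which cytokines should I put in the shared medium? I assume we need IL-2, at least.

You only need TGF-β. Have the students plate their cells directly into 5 ng/mL TGF-β with anti-IFN-γ and anti-IL-4, then stain on day 3.5. They should see something like 40% double-positives when gating against a well without TGF-β.

The cultures make enough IL-2 to support FoxP3, and adding more suppresses CXCR5. The Tfh cytokines, IL-6 and IL-21, would together erase nearly all the FoxP3. Timing matters too, as TGF-β given a day late induces little CXCR5. Premix it with the two antibodies, and hand that medium out at seeding.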